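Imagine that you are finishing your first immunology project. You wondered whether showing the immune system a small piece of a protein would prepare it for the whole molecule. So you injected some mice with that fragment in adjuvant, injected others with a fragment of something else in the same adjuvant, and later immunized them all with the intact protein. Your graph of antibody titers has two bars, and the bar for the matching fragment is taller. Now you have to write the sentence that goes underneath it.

Write "priming enhanced the response" and you may have credited the change to the wrong mice. The tall bar could be perfectly ordinary, and the short bar could have been pushed down. An unrelated peptide can reduce later titers about threefold. It can do so without resembling the antigen or any mouse protein, and without eliciting detectable antibodies or T cells after priming.

What you need most is a third bar, from mice primed with adjuvant alone. Until you have it, your sentence can say only that the groups differ.

So run all three groups together, with the same protein immunizations. Include buffer-primed mice to reveal the adjuvant's own effect, and another unrelated peptide if you can afford it. Work in log10 titers. For 80% power, each group needs roughly 16s²/d² animals, where s is the standard deviation and d is the log difference you hope to detect. If those two are equal, that means sixteen mice, plus an allowance for multiple comparisons.

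Now label the means T for test, C for control and A for adjuvant. Notice that T − C = (T − A) + (A − C). Your original graph added enhancement and suppression together. Separate them using ANOVA with Tukey confidence intervals, and raise ten to each difference to get a fold change. Is T above both of the others? You have enhancement. Is T close to A, with C underneath? Your control suppressed the response. Are the intervals wide? You don't know yet.

When immunization ends, look for responses to the control peptide, which may have emerged by then, and compare antigen-specific cytokines between the control and adjuvant groups. Measure antibodies to individual peptides too, since priming can favor its own region while leaving the total unchanged. Only then start asking about mechanism.

I should add that this warning rests on little evidence. We know it can happen, but not how often. Threefold is no correction factor, and your own third bar is how you find out.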